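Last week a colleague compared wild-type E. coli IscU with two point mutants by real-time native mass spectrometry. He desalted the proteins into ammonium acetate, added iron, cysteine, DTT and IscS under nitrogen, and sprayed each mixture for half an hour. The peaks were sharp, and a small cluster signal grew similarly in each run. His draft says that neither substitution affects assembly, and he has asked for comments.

Ammonium acetate is the routine choice, but it inhibits IscS-driven assembly, so all three scaffolds may simply have been waiting for sulfur. He should repeat the work in deoxygenated 200 mM ammonium formate at pH 8.0. Because even formate slows the reaction, he should first compare anaerobic initial slopes at 456 nm with those in 50 mM Tris, 150 mM NaCl, pH 8.0, keeping concentrations and path length equal. His conclusion is supported only if the mutants match wild type in both buffers and the new MS curves track the optical ones.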